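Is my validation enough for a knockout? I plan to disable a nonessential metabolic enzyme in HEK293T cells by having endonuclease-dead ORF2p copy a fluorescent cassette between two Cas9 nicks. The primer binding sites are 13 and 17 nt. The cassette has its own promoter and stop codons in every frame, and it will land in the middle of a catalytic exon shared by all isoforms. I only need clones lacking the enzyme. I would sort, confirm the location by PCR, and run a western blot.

Yes, that plan fits your goal, and you can keep the template you have.

Short primer binding sites are a concern when the boundaries of an insertion must be exact. At AAVS1 in HEK293T cells, your lengths leave indels in about half of first-strand junction reads, even from sorted cells. Someone needing precise ends would start with 30 nt on both sides and sequence each junction at their own locus.

Your cassette, however, interrupts an exon that every form of the enzyme needs. It breaks that allele whether the join is perfect, carries some extra template, or has lost a few dozen bases. The marker runs from its own promoter, so it does not need to be in frame with the gene either. Raising the share of perfect junctions would not make these alleles any more disrupted.

Proceed in the ordinary way:

1. Transfect the cells, and keep an unedited culture as a control.
2. Sort fluorescent cells singly and expand them. Insertions can be uncommon, so start with plenty of cells.
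3. Confirm the location by PCR, with one primer in the cassette and one in the flanking genome. Leave room on either side of the join, and do not reject a clone just because its band is slightly longer or shorter than predicted.
4. Run a PCR across the target to see whether uninterrupted copies remain. HEK293T cells often carry more than two copies of a gene, and a single insertion is enough to make a cell fluoresce.
5. Blot the candidates beside the parental cells, using a loading control and an antibody known to detect the enzyme. If protein remains, screen more clones or target the remaining copies.

Keep several independent clones that have the cassette on target and no detectable enzyme, and move on to your metabolic experiments.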